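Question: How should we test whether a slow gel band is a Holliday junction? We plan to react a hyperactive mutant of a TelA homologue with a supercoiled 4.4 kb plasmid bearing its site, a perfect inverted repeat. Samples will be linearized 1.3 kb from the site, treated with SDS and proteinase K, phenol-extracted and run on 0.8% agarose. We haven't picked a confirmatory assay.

Best answer: Most people would first suspect a shift caused by bound protein, but your protease treatment and extraction deal with that.

The harder issue is that you need a structural probe for an unusually symmetric target. A probe's familiar signature is learned on conventional targets, and elsewhere a true positive may look quite different. The natural choice here is T7 endonuclease I, whose textbook signature is a pair of two-arm products. If you insist on those, you could reject a real junction, particularly as single arms look just like normal telomere resolution.

With hyperactive TelA itself, single arms are the main product from junctions at perfect inverted repeats, as though the nuclease cut four strands instead of two. Symmetry is a possible cause, but centrally asymmetric sites can give either outcome. This is known from just one resolvase, so treat it as something to check in your homologue.

Purify each slow species separately, since leftover substrate would mask the full-length product. Start with 3 units for 10 minutes at 30 °C and run a native gel. Be ready for dominant bands at 3.1 and 1.3 kb, and also mark 4.4, 6.2 and 2.6 kb. Alongside, run purified material without nuclease and a digest of unreacted linear substrate. Provided that neither shows arms, conversion of the slow band into either set of products supports a junction.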